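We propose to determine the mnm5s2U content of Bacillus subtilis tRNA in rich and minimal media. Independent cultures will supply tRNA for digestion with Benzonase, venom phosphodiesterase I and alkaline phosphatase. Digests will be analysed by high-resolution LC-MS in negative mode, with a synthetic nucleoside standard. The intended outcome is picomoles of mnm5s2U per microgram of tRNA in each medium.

In E. coli tRNA, this digestion releases mnm5s2U in three forms. Besides the free nucleoside, a few percent remains as resistant dinucleotide, and an unknown share appears as an unidentified product 154 Da heavier than the nucleoside, likely formed during digestion. Ordinary calibration counts only the free form. We will check whether the same applies to B. subtilis before treating that count as a total.

1. We will acquire one digest and an enzyme-only blank in full scan. The whole chromatogram will be searched for m/z 302.082 (free), 456.1 (+154 product, initially ±0.2) and 608.107 (dinucleotide).
2. Candidates will be accepted on isotope pattern, modified-base fragments and absence from the blank. A small dinucleotide peak will not be taken as proof of full recovery, because it does not tell us how much +154 product is present.
3. All three ions will be monitored in samples from both media. If both extra forms are negligible, ordinary calibration will stand.
4. Otherwise, our first attempt at a total will be to divide each form's peak area by its own response factor and add the results. Our standard calibrates only the free nucleoside, so any total that assumes equal responses will be called semiquantitative.
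5. We will vary enzyme dose and digestion time to see whether that total stays constant.
6. We will digest a known amount of mnm5s2U-containing oligonucleotide and calculate recovery as amount found divided by amount added. Spiked free nucleoside cannot serve here, since it never has to be cleaved from RNA. Poor recovery will lead us to validate another digestion.

No fixed correction will be applied. Until the extra forms are shown to be negligible or are accounted for, we will list any that we confirm as detected and report free mnm5s2U per microgram as a lower bound for each medium.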